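# In vaccinated rainbow trout, a low adhesion score can hide pigment and abdominal fluid

Rainbow trout injected in the body cavity with a water-based vaccine can react without forming adhesions, the fibrous attachments between organs and the body wall. About three weeks after a plain *Aeromonas salmonicida* bacterin (killed bacteria), single pigment spots are common in the fat beneath the injection site, with no adhesions. Buffer-injected fish lack these spots at that stage. When the bacterin includes CpG, a synthetic DNA adjuvant, most fish have fluid-distended abdomens yet still score low on the standard Speilberg side-effect scale. By ten weeks the distension is gone, so a late examination alone misses it.

The 0–6 Speilberg scale mainly grades adhesions. It mentions pigment only at grades 5–6 and leaves out fluid and microscopic lesions. A low score therefore tells you that adhesions were absent or slight, and using it as an overall safety verdict can make a reactive vaccine look harmless.

Alongside the Speilberg score, grade pigmentation and adhesions separately, from 0 (none) to 3 (extensive). This detects pigment differences that the Speilberg score misses, but it is only a partial fix, because these grades also miss fluid. Record distension and abdominal fluid as findings of their own. Sampling at three and ten weeks at 15 °C is a workable schedule. Distension also comes with a higher condition factor (weight relative to length), probably from the fluid's weight, so affected fish can seem to be thriving.

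Microscopic fibrin deposits also occur in low-scoring groups, and staining fat and anterior kidney sections with martius scarlet blue is a workable way to find them. The bacterin may hasten these deposits, but they could be background change, as some uninjected fish have them by ten weeks. By then, occasional pigment spots also appear after buffer alone, so include uninjected and buffer-injected controls at each sampling.

To check your own formulation, have a blinded examiner compare vaccinated and buffer-injected fish, kept alike, at about three weeks. Extra pigment or fluid in vaccinated fish despite similarly low Speilberg scores shows that the scale is missing a reaction.

These reactions are known for this bacterin in juvenile trout at 15 °C, and their frequency with other antigens, adjuvants, CpG sequences, doses or species isn't established. The Speilberg score works well for detecting prominent adhesions, such as those following mineral oil or oil-free CAF01 liposome adjuvants. By default, keep it as your measure of adhesions, and record pigment and fluid separately, early as well as late, before calling a vaccine well tolerated.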